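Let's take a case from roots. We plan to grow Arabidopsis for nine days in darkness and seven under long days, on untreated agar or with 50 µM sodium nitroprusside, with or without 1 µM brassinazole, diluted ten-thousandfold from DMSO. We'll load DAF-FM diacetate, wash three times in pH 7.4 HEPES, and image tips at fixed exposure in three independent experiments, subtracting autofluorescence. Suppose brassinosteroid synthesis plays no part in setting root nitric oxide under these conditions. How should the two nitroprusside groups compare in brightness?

Let's put the amounts side by side. A ten-thousandfold dilution leaves 0.01% DMSO, or about 1.4 mM. That exceeds the 50 µM nitroprusside, so could it suppress the signal? DMSO scavenges hydroxyl radicals well but reacts poorly with nitric oxide itself, and its biological effects generally need roughly ten to a hundred times this concentration. Dye loading from a typical DMSO stock also gives every root around 0.1% or more. We can match the vehicle easily, but we shouldn't expect a visible effect from it.

Next we ask whether the donor lasts. Nitroprusside releases nitric oxide largely through light exposure and reduction, and the gas survives only seconds to minutes in tissue. Release will be slow in darkness, while days of illumination may use up much of the donor. The increase over untreated roots could therefore be modest. However, both nitroprusside groups share the same dose, age and lighting, and 1 µM brassinazole could hardly consume a fiftyfold excess of donor. Depletion would affect both alike.

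Finally, brassinazole shortens root cells, which might alter dye loading or the tissue within our measuring region. That would matter for total fluorescence over unequal areas, but should matter much less for mean intensity in the same anatomical zone of the tip.

If brassinosteroid synthesis plays no part, we should see about the same background-subtracted brightness with nitroprusside alone and with nitroprusside plus brassinazole, comparing within the same light regime. Any increase over untreated roots should be shared by both.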